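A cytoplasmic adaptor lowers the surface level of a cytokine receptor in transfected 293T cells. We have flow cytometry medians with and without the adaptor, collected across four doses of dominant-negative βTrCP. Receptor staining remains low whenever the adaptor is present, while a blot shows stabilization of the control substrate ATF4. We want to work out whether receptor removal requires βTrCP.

Write staining without adaptor as B, and staining with it as B × f, where f is the fraction remaining. Treatments can change B themselves, so calculate R = B/(B × f) = 1/f within each condition. An inactive adaptor gives R = 1.

The dominant negative lowers R only if it interrupts the route this receptor takes. ATF4 stabilization cannot establish that, and neither can extra doses. An unchanged R therefore fits both dependence and independence. Such false negatives are documented, though too sparsely to estimate their frequency.

Separating the possibilities requires removing βTrCP itself. Because its paralogs overlap, disrupt both and sequence all alleles. Dependence predicts that R approaches one. Because a clonal defect could mimic this, R must also recover upon stable add-back. Restore each paralog individually, since they need not be equivalent: HIV-1 Vpu degrades CD4 chiefly through βTrCP2.

Now define G = R(wild-type adaptor)/R(ligase-binding mutant). If the mutation affects only βTrCP binding, G becomes one in the knockout and rises with add-back. A G that stays above one may reflect another lost interaction.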